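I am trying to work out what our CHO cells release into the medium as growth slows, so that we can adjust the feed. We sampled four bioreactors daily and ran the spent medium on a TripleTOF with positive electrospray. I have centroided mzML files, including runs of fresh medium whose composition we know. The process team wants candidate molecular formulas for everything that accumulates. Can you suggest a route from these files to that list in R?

The usual route is to run XCMS centWave with its default prefilter, annotate with CAMERA and fit formulas to the neutral masses. Its flaw is that `prefilter = c(3, 100)` keeps only traces with three scans at intensity 100 or above. On your kind of data, this can eliminate most adducts and fragments even though the protonated ions look fine. CAMERA and CliqueMS both need two related ions, so many accumulating compounds would get no mass.

First, use the fresh medium as a reference. Choose abundant and scarce ingredients across the gradient, especially near its start, and write down their co-eluting adducts and fragments from the raw spectra.

Next comes the change that matters most. Run `CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6, prefilter = c(0, 0), mzdiff = 0.01, noise = 0)`, substituting your own peak widths. It will be slower and may more than double the table. Raise the prefilter and `snthresh` only as far as your reference ions allow. Do not rely on an optimizer that leaves the prefilter untouched, because later thresholds cannot restore discarded traces.

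Then apply `groupFWHM` and compare annotations with and without `groupCorr`. Real partners do not always share a peak shape, so ease the cutoff if they come apart.

Count the ingredients given the right mass. For each miss, ask whether its partner went undetected, landed in another group or was absent from the adduct rules. Carry unannotated features forward as provisional [M+H]+, or try findMAIN or mzAdan, allowing time to verify their extra candidates.

Before fitting formulas, overlay extracted ion chromatograms to exclude neighboring compounds posing as fragments. Look into unusual mass errors too, as an apparent [M+K]+ about 9 mDa low may be [M+Ca-H]+.

This advice has a narrow evidence base that does not address quantitative precision. Process the fresh medium with the prefilter on and off to see whether it matters for your files.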